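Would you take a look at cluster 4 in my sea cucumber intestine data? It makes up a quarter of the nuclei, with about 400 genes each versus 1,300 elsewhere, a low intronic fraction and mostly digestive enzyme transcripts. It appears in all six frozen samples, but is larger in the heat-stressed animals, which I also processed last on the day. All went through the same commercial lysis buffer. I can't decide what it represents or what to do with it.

Cluster 4 is most likely ambient RNA or cytoplasmic debris from ruptured digestive cells, since real nuclei should be rich in introns. It may also contain damaged nuclei from those cells. Its increase could reflect longer waiting or more fragile stressed tissue, but treatment and processing order are confounded, so I wouldn't report it as a heat response.

I'd check three things:

- Compare its profile with the empty droplets. A close match with no unique markers indicates ambient RNA.
- Subcluster it using intronic fraction as a guide. Keep any group with normal intronic content and its own transcription factors, as it may be real digestive cells.
- Plot its share against processing order within each treatment. A rising trend supports handling damage, although six samples can only hint.

If it behaves like debris, run CellBender on each raw matrix, remove the remaining low-intron barcodes and recluster. Then compare treatments by pseudobulk per animal, with and without correction, and distrust digestive enzyme changes in other cell types. Check that a healthy digestive population remains, because losing it would skew your proportions.

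Next time, interleave treatments, keep each sample frozen until its turn, shorten or dilute the lysis and add a wash. Also try a spare piece in detergent-free buffer and compare nuclear outlines with DAPI, since thawing alone may free the nuclei of fragile digestive tissue, leaving them exposed to detergent damage. If tissue remains, repeating one animal per group in reverse order is the most direct test of the order effect.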